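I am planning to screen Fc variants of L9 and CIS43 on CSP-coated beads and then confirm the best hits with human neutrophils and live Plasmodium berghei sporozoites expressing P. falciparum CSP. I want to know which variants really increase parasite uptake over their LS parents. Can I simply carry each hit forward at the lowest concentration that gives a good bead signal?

Start the live assay at 5 ng/mL, with a matched Fc-silent N297G control. These antibodies drive robust sporozoite uptake there, although bead uptake is largely lost below 100 ng/mL.

Spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes and shake for 25 minutes at 37°C. Add 10,000 neutrophils with no wash, spin at 2,500 g for 5 minutes and incubate for 25 minutes. Look for uptake well above N297G. Expect that some hits may not carry over. GAALIE and afucosylation improve CIS43-LS in both formats, but engineered L9's bead advantage over L9-LS isn't seen on parasites at 5 ng/mL.

Why do parasites respond to so little antibody? Nobody knows yet. Densely packed native CSP might capture antibody and cluster Fc receptors better, or the cause might be washing only the beads and spinning only the parasites onto cells.

In either case, let beads choose your candidates. Once 5 ng/mL works, try each hit and its parent from 125 to 0.04 ng/mL, plus 1 µg/mL, and judge confirmation from those curves.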